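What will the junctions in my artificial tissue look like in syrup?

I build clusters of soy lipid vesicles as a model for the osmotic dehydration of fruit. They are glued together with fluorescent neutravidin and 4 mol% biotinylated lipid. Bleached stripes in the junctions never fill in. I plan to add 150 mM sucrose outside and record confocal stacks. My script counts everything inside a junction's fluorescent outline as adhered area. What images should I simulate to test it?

Best answer: Simulate junctions with dark holes, and make your script exclude those holes from the adhered area.

A persistent bleached stripe makes a uniformly bright junction seem the safe prediction, but it shows only that thermal motion is slow. After the shock, water collects between the membranes in blisters. These stretch nearby bonds, creating a steep chemical potential gradient that drives them, still bound, into regions of close contact. Even a nearly saturated layer gives way.

1. Check the threshold. The osmotic pressure jump ΔΠ must exceed about c√(k·kBT), with bond density c, bond stiffness k and thermal energy kBT. For your linker, 25 mM does almost nothing, whereas 150 mM can open up to about half the contact.

2. Give the holes essentially zero linker signal and no prominent rims. Expand the outline by about their combined area. Multiply the surrounding brightness by initial area divided by remaining adhered area, which may be near one.

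3. Position the holes. Their fractional reach inward scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is junction radius and K is membrane water permeability.

4. Scale their size, spacing and distance from the edge as √(αz/K), where α is Darcy water mobility and z is gap height. Your dense, short bonds lower D and α, so draw a peripheral band of small holes. These scalings have only qualitative experimental support, so test a range of sizes.

In the real experiment, record a separate lipid dye from the first seconds and confirm that the holes are membrane bulges. Integrate background-subtracted linker intensity over the adhered area. A constant total supports displacement, and a drop beyond photobleaching suggests rupture. Do check, because evidence for conservation is modest.

Use early frames. Blisters may bud over minutes, and in sparsely linked junctions they wander and merge.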